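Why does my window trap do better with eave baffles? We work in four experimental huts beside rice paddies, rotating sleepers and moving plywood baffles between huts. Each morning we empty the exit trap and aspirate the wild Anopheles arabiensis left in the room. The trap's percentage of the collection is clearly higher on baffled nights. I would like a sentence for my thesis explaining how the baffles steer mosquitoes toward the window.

Best answer: First find out whether the trap caught more. Its percentage can climb about 20 points with a flat or falling catch if fewer mosquitoes are in the room, possibly because baffles hinder entry. Tabulate trap, room and total counts per hut-night, then estimate baffled-to-open ratios with confidence intervals, allowing for hut, sleeper and date. If trap catches rose and the total held, steering is plausible. If only the room count dropped, write that increased capture was not demonstrated. Findings differ between labs, so let your own counts choose the sentence.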